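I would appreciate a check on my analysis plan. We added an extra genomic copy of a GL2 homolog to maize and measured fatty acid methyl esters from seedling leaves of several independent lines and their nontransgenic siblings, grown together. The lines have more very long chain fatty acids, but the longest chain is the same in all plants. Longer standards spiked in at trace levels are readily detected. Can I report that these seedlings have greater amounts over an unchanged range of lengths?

A leaf fatty acid profile arises from the plant's own elongases working with their natural partners and substrates. Your measurements therefore describe the very tissue about which you are making a claim.

Greater amounts without longer chains deserve suspicion when yeast is standing in for the plant. There, a short galactose induction can conceal extension, and I would ask for GPD expression on glucose for 72 hours in a wild-type diploid. Your extracts came from maize leaves, so no yeast promoter, medium or host has shaped them, and that repeat is unnecessary.

Go ahead with the usual comparison. Normalize peak areas to your internal standard and tissue mass, using leaves of the same age. Compare each line with its siblings, treating plants rather than injections as replicates. Present the total and each chain length with their uncertainties, and give the detection limit from your spikes.

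If the increase holds across lines, your proposed statement is sound. Keep it about the extra copy in seedling leaves, since what the native gene is required for is a question for a loss-of-function mutant.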